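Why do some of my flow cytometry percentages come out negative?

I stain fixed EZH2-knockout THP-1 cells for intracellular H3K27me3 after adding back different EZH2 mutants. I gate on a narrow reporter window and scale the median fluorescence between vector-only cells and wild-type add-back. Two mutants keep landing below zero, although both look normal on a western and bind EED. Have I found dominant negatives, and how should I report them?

Ordinary inactive or weak mutants can do this. Without EZH2, cells may increase their EZH1 protein and hold on to some H3K27me3. Adding back EZH2 that assembles, even an inactive form, brings EZH1 down. Your vector-only tube may therefore be brighter than the proper floor for your mutants.

Stain a fresh set that includes a catalytically dead add-back such as Y731F, after checking its expression and EED binding. Keep the same reporter gate, take medians on a linear scale, and calculate 100 × (mutant median − dead median)/(wild-type median − dead median) for each independent experiment. Plot vector-only cells as another sample.

If your two mutants match the dead control, report them as having no detectable activity in cells, with no sign of special dominant-negative behavior. Rescore the rest too, because the same offset would have lowered your partly active mutants. Any that fail to express or assemble should be compared with vector instead.

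EZH1 has not been proven to cause the offset, and cell lines may differ, so probe your lysates for it as well.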